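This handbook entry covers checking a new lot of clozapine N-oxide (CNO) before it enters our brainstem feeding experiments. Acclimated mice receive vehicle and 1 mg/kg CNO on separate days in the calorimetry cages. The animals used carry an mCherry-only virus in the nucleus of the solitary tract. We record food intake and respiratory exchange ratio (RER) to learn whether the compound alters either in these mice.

The usual single-dose comparison can mislead when strong hM3Dq activation causes torpor-like suppression, which calls for titrating towards 0.03 mg/kg while tracking temperature and expenditure. These mice have no hM3Dq to activate, so proceed normally.

1. Keep the dose at 1 mg/kg, because the check should cover the highest dose planned.
2. Counterbalance the order and inject at the same hour, since feeding follows a daily rhythm.
3. Report paired differences in intake and RER with confidence intervals. Read any reliable change as a drug effect independent of hM3Dq.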